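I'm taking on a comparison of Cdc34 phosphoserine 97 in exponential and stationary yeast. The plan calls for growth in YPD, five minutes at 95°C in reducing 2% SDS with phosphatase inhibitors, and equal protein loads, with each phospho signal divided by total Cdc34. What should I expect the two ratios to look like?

Cdc34 abundance might differ between growth phases, but dividing by the total allows for that. Still, a ratio assumes that both its terms survive the workup. If processing suppresses only the numerator, normalising cannot restore it, and a solid denominator makes the zero look trustworthy.

My numerator is vulnerable in exactly this way. Hot SDS extraction can silence the serine 97 signal, inhibitors or not, and leave total Cdc34 on the blot, though no one knows how. I may get two ratios at background and miss any real effect of growth phase.

Before predicting biology, I'll halve an exponential culture and set the planned extraction against cold glass-bead lysis. That means 300 µl of buffer with 1% Triton, 50 mM NaF, 5 mM EDTA and protease inhibitors, three one-minute beatings with rests on ice, and no heating in loading buffer. I'll run 50 µg of each in adjacent lanes. If only the beads give a phospho band, both growth phases will be prepared with beads.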